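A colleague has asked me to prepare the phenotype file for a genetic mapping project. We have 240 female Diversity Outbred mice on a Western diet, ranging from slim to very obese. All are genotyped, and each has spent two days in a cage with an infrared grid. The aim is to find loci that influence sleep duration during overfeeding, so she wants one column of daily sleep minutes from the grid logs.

I should map these logs as locomotor activity and obtain EEG/EMG for the sleep trait. Converting stillness to sleep can remove the extra hour or two that diet-induced obese mice sleep daily. Choosing among 20, 30, 40 and 50 seconds does not rescue it. If the error follows body size, I could miss real sleep loci or mistake a size locus for one. Nor will raw counts stand in, because diet can move sleep without moving activity in step.

Her file will therefore contain counts per mouse for each light phase and two-hour window, with a note that they do not establish sleep duration.

The evidence is from C57BL/6J males, so our outbred females need their own check. I will propose simultaneous EEG and grid recording in slim and obese animals, confirming that weight gain continues normally. For each phase, I will calculate grid sleep minus EEG sleep per mouse, then subtract the slim mean from the obese mean. Unless that error is small against the effects we hope to map, with any tuned threshold confirmed in other mice, the sleep column must come from EEG.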